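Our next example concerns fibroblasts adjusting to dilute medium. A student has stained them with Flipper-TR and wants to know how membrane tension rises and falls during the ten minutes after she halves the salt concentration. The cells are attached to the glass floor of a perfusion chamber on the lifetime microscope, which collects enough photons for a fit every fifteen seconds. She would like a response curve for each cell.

Start recording before you switch the medium, and keep imaging the same living cells throughout. That gives every cell its own baseline.

Now, a response lasting minutes might make you think of staining the cells and fixing them at the peak. That is useful when cells would recover before reaching the objective, as they can after collection from a device, because lifetime differences can survive paraformaldehyde. But look where her cells are. They are already in focus when the medium changes, and she gets four measurements a minute. There is no gap in which to lose the response. Fixing would sacrifice the individual curves and retain an unknown share of the signal.

So she proceeds as usual. She holds temperature and focus steady, selects the plasma membrane, fits two exponentials, and plots the lifetime carrying most photons against time, subtracting each cell's starting value. A second chamber switched to ordinary medium checks for effects of flow and illumination. A rise beyond that control is consistent with increased tension.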